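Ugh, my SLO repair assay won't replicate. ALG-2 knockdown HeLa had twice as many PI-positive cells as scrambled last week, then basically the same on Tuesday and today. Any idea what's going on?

My best bet is that the effective SLO dose has drifted. The toxin loses activity with oxidation and freeze-thawing, and a repair defect only shows over a narrow dose range. Check your raw percentages. If the scrambled cells and any calcium-free controls were less PI-positive this week, suspect weak toxin. If scrambled rose to meet the knockdown, the dose was too harsh or the cells were unhealthy.

If scrambled held steady and only the knockdown fell, suspect weaker silencing. Blot for ALG-2 from each transfection, use a fresh siRNA aliquot, and keep the interval fixed, usually at 48 to 72 hours. Cell number is the other likely culprit because it changes toxin per cell, so match counts and confluence on the day.

Next time, thaw a fresh SLO aliquot, activate it with fresh DTT, and run five twofold dilutions on both populations, with and without calcium. Bind on ice, wash, and start repair with prewarmed buffer. Include a stop at 1 to 2 minutes, before slow cells catch up. Compare at doses where at least 80% are PI-positive without calcium but most scrambled cells recover with it. Collect the floaters too, since they include your failed repairers.

A gate between the peaks can also miss partly resealed cells. Not every defect produces these, so overlay your no-toxin control, and gate at its upper edge if the dim peak has shifted right.

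If knockdown is good and the curves overlap across three transfections, last week's result was probably the outlier. Try live FM1-43 imaging before dropping it, as an endpoint can miss slower repair.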